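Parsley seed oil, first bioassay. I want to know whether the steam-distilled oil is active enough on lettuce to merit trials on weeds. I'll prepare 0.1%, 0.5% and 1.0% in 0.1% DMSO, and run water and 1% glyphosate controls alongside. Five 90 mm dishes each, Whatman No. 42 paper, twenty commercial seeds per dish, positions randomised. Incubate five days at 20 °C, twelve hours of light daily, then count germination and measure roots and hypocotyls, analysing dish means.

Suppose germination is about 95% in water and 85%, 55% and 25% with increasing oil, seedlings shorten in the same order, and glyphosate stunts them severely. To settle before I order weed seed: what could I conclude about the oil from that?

I picture a lettuce seed landing on the wet paper. Within hours it has taken up water, along with DMSO and dissolved oil constituents. At 20 °C with daily light it has little reason to remain dormant, so its radicle should emerge in a day or two and then grow against the treated paper until measurement.

Could the DMSO be what holds it back, given that the water control has none? At 0.1%, the seed meets roughly 14 mM DMSO, a negligible osmotic load and a level lettuce generally tolerates. It also meets the same amount at every oil dose. Even if solvent caused the entire drop from 95% to 85%, it would not explain the further fall to 25% or the progressively shorter seedlings. A DMSO-only control would tidy up the lowest dose without changing the decision.

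The seed's exposure to oil is less exact. So little DMSO will not dissolve it all, so the seed encounters droplets and vapour, and some volatile material escapes over the five days. That makes the concentrations nominal, but losses would tend to understate activity, and mixing well before dispensing and sealing the dishes will preserve the dose order. By day five, an ungerminated seed might be delayed or dead, but either means it has been inhibited relative to controls that sprouted days earlier.

I would conclude that the oil inhibits lettuce germination and seedling growth in a dose-dependent way, with germination halved at roughly 0.6% nominal oil. The glyphosate response shows that the assay detects growth inhibition, though it does not rank the two as herbicides. That is enough to merit weed trials, which will show whether the activity extends beyond a sensitive species, so I would order the seed.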